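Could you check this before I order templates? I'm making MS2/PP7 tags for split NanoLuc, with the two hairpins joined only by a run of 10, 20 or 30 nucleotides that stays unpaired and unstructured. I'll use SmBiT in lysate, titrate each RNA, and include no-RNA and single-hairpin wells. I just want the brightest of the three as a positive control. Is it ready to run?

Coarse steps in spacing can mislead when the connector is a helix, because its length then sets which way the partners face. In a rigid junction with a self-pairing spacer, about 8 extra nucleotides can put out the light even with flexible protein linkers, and about 18 partly restore it, probably by completing the turn. Three widely spaced lengths could miss that pattern.

That requires a structure able to hold an angle, however, and your hairpins are joined only by an unstructured strand. They can swivel at all three lengths, so there is no periodic trough to map. Order the templates as planned, compare them at matched amounts, and keep the brightest.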